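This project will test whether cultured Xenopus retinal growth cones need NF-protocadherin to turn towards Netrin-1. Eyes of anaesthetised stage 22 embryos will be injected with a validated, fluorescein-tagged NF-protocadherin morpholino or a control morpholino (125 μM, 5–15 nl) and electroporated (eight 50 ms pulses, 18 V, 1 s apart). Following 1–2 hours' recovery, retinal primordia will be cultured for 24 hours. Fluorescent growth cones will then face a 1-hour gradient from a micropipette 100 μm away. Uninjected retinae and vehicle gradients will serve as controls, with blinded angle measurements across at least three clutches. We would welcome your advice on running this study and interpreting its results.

Consider what a retinal cell goes through. At stage 22 it is a progenitor or a newly born neuron without an axon. The pulses briefly permeabilise it, admitting morpholino and calcium and collapsing its membrane potential. Since voltage and calcium influence steering, could that alter turning? Membranes reseal within seconds to minutes, and surviving cells restore their ion gradients well before the assay a day later. The growth cone you measure did not exist during the pulses. Any lasting disturbance would also affect the control morpholino group, and comparison with uninjected retinae would reveal it, so this is unlikely to mislead you.

Over the next day, the cell builds its axon with the morpholino already present. Existing protein is not removed, but delivery before axon outgrowth favours good depletion, and selecting fluorescent growth cones avoids diluting the effect with unloaded cells. Partial knockdown would matter mainly if turning were unchanged, in which case NF-protocadherin staining of the growth cones would help interpret the result.

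The growth cone then reads Netrin-1 in the context of its age and substrate. High laminin can convert attraction to repulsion, as can greater age. Your young cultures suit attraction, so use fibronectin or another coating known to support it, and keep culture time consistent. Identify fluorescent growth cones with a brief exposure, then follow them by phase contrast.

I would run the study as designed. Expect uninjected and control morpholino growth cones to turn similarly towards Netrin-1, with vehicle angles near zero. The key comparison is the Netrin-1 response, relative to vehicle, between the two morpholino groups. Record extension as well as angle. If knockdown growth cones keep advancing but lose their bias towards the pipette, you can conclude that NF-protocadherin is needed for attractive turning under these conditions, though not that it is itself a Netrin-1 receptor.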